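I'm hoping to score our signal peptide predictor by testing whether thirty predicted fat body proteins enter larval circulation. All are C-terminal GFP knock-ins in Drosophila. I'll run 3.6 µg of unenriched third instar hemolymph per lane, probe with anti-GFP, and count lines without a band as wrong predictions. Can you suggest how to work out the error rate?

A band appears only when a protein both circulates and is detected, and this blot misses approximately half or more of known circulating fusions. Even a perfect predictor could look poor.

First run several known circulating proteins, identically tagged, beside an untagged line, at your load and several-fold higher. Count the misses, then compare candidates at matching load. Similarly low detection means that the assay could explain your blanks. If many controls stay missing, leave blank candidates unscored and test them another way before calculating any error rate.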